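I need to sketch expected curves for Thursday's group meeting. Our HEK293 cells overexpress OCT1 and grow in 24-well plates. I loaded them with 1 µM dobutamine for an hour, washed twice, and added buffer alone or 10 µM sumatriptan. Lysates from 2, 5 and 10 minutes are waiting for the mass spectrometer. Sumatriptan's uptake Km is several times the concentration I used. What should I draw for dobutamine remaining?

Draw the sumatriptan curve about twice as high as the buffer curve by two minutes, and keep it there through ten. Scaling trans-stimulation by extracellular occupancy would put it slightly lower, missing both direction and size. Sumatriptan slows dobutamine efflux under such conditions, plausibly by building up inside, though the site is unproven. Even absent uptake inhibition would not argue against this.

Start both curves together and drop the control by at least half before two minutes. Check against your measured ratios, then repeat with time-zero, 20-second and empty-vector samples.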